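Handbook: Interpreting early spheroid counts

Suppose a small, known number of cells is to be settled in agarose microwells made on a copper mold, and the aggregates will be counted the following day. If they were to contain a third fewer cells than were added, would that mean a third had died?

1. Do not infer death from the shortfall. Such wells can trap around a tenth to half of the cells on their sides, usually for days.
2. Count trial dispenses and seed about five spare wells, to establish actual delivery.
3. Count cells outside the aggregate at about two hours and next day, focusing from rim to floor, because one plane misses them.
4. Subtract these to obtain the starting number, noting the time. Clear walls leave delivery unchanged, while large, persistent losses warrant trying air-formed wells.
5. Investigate any remaining shortfall with a viability stain.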